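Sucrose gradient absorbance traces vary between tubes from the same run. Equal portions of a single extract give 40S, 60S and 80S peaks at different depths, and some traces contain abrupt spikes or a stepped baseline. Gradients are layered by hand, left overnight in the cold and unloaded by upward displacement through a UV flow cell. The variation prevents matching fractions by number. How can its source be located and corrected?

The likeliest cause of shifted peaks is inconsistent hand layering, while spikes and steps usually arise during unloading. The shared extract is effectively excluded.

First pump water, then heavy sucrose, through the flow cell, checking each once it settles. Spikes or uneven flow indicate bubbles, a leak, dirt or a slipping pump. Clean with warm water, tighten fittings, degas solutions and prime the line completely. Cold sucrose releases gas as it warms. Use a chase clearly denser than the gradient bottom, such as 60% under 50%, at about 0.75 mL per minute.

Next unload several blank gradients made with a trace of UV absorber in the heavy stock. Profiles that differ implicate pouring, and steps at the layer boundaries indicate incomplete diffusion. Use common stocks and identical measured volumes, and allow longer diffusion if steps persist. Freezing each layer before adding the next, then thawing overnight in the cold, is very reproducible. A gradient maker is the alternative.

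If the blanks agree, look at loading and handling. Apply equal volumes gently, use slow braking, and keep waiting tubes cold and still. Drift that follows unloading order points to waiting time or liquid left in the tubing.

Start collection when the sample front reaches the detector, allowing for the volume to the outlet. Existing fractions can still be matched by aligning their 40S and 80S peaks.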